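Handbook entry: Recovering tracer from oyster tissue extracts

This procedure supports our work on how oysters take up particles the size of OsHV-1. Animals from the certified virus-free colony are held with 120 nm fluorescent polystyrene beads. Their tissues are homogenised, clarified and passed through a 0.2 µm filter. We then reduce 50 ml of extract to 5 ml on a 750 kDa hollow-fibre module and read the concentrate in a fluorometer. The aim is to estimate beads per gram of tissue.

Use the 750 kDa module and an ordinary recovery correction.

Membrane choice needs more care when an extract contains live OsHV-1 and the permeate must be harmless. Around 5% of that virus can pass this cutoff, enough to kill injected susceptible oysters about as readily as the feed. Such work starts at 500 kDa, a provisional figure, and requires an infectivity assay of the permeate.

Here the animals are virus-free and the particles are polystyrene. Beads cannot multiply, and their signal is proportional to their number within the instrument's working range. Losing a few percent shifts the answer by a few percent, which the correction covers.

1. Weigh the tissue and record the extract volume, because the result must refer to a known mass.
2. Prepare a blank from unexposed oysters, because tissue has its own fluorescence.
3. Add a known number of beads to another unexposed homogenate before clarification. Processing it alongside the samples captures losses to pellets, filters and tubing.
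4. Concentrate each extract tenfold at the manufacturer's recommended settings. Consistent handling keeps recovery comparable.
5. Rinse the circuit with a small volume, pool the rinse with the concentrate and record the total. Otherwise, beads left in the tubing go uncounted.
6. Read the samples against bead standards made in blank concentrate, so that both have the same background. Dilute anything above the linear range.
7. Calculate recovery as beads found in the spiked control divided by beads added. Then calculate beads per gram as blank-corrected concentration × final volume/(recovery × tissue mass).
8. Clean the module between samples to prevent carryover, and collect the liquids as nanoparticle waste.

If recovery is poor or erratic, check for clumping, adsorption or damaged fibres. Otherwise, report the corrected values. This measurement needs neither a series of tighter membranes nor an animal survival test.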